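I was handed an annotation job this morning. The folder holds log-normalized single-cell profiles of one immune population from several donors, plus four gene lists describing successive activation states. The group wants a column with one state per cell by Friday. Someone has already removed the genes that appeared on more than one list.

Choosing the largest of four scores only makes sense if they share a zero. Would `score_genes` give me that? Its controls come from expression bins, and my strongest markers probably sit in the top one, whose members differ hugely in abundance. Each list would carry its own bias, possibly larger than the gap between neighboring activation states. Removing shared genes hasn't touched that.

I need closer controls, so I'll use Adjusted Neighborhood Scoring. I'll put all donors together, sort genes by their means, and drop markers in the top 50 because they have too few neighbors above them. For each list, I'll exclude its members and compute rolling averages across 100 genes. Each marker gets the window closest to its own mean. A cell's score is then marker expression minus window expression, averaged over the list, and the largest score sets the label.

Before sending anything, I want to see four overall means near zero and no list leading in every independent cluster. I'll also tell the group that changing the mix of cells would change these scores.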